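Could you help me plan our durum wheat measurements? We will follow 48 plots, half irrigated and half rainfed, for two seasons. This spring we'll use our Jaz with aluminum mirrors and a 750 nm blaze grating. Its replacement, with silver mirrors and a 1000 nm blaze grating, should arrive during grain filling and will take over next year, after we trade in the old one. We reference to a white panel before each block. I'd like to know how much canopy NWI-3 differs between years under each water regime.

Keep the old unit until you have run both together over this spring's crop. Those two configurations give correlated but offset NWI-3, and your switch coincides with the change of year. Don't count on the panel to remove the offset. It has been reported only in passing, with no size or direction to expect, so you need your own measurements.

1. Decide the smallest difference between years that you want to detect.
2. When the replacement arrives, read the same plots simultaneously with both units, including wet irrigated and dry rainfed canopies. Run the old one with this year's panel, height, field of view and processing, and the new one as you will next year.
3. Collect pairs on other plots too, preferably on another day, and reserve them for checking.
4. Calculate NWI-3 = (R970 − R880)/(R970 + R880) for each reading. For each plot, take d = new − old, and graph d against the index. Judge these differences against your target from step 1. Good correlation and repeatable scans do not demonstrate agreement.
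5. If the differences are systematic and large enough to matter, convert the new values to the old scale. First try corrected = new − mean(d). If d changes with the index, fit old = a + b × new and use that line.
6. Apply the conversion to the reserved plots and see how far it misses the old unit's values. Carry that error into the comparison of years.
7. Don't assume the conversion holds next season. If you can delay the trade-in, repeat the paired readings then. Otherwise, state that it was verified in one season only.

Pool directly if the differences are negligible, and pool corrected values if a systematic difference is removed in the check. If the differences are large and erratic, or you miss the overlap, compare irrigated with rainfed plots within each year and report the year difference as confounded with the instrument change.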